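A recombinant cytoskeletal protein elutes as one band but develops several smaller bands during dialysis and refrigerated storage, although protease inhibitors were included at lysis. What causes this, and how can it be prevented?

The likeliest cause is a trace of host protease that copurifies with your protein. Inhibitors added at lysis are lost during purification, and PMSF decays within hours or less in water. Overnight dialysis then gives an amount of protease too small to see on a gel plenty of time to cut the flexible ends and linkers common in cytoskeletal proteins. If you purify in urea, proteases may also regain activity as it is removed.

For the next preparation, keep everything cold and add fresh inhibitor cocktail to the eluate, plus 1 mM EDTA after any nickel column if the protein tolerates chelation. Run a second purification step the same day, usually ion exchange, since removing the protease is the lasting cure. Replace dialysis with a desalting column unless you need gradual refolding. Snap-freeze small aliquots and store them at −80 °C, with about 10% glycerol if your assay allows. Intermediate filament proteins are best frozen in 8 M urea and refolded as needed.

Microbial contamination is the next possibility, especially if the bands appear only after several days. Use freshly filtered buffers and clean tubing, and add 0.02% sodium azide for refrigerated storage. If you add a protease to remove a tag during dialysis, suspect secondary cleavage, particularly with thrombin, and reduce the dose or switch to a TEV site.

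To distinguish these, incubate fresh eluate overnight at 4 °C and room temperature, with and without inhibitors, and run it beside a portion boiled in sample buffer immediately after elution. Cleavage that increases with warmth and is slowed by inhibitors indicates a protease already in the eluate. If only dialysed material degrades, look at the buffer, tubing or removal of denaturant.

Should clipping persist, identify the fragments by mass spectrometry and trim or mutate the vulnerable region, provided it is dispensable. Avoid using clipped preparations for assembly assays, because even a modest fraction of truncated protein can alter polymerisation.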